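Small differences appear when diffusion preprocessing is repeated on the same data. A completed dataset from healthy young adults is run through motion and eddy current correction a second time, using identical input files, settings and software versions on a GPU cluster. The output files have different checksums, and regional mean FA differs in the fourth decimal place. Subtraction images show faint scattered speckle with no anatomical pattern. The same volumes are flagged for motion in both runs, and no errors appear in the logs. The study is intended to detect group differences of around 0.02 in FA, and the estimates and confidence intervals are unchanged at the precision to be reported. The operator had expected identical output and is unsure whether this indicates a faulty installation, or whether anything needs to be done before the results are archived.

Nothing here suggests a faulty installation, and the results can be archived as they are. Small differences between runs are expected from this kind of processing.

GPUs perform many calculations in parallel, and the order in which numbers are added can vary between runs. This changes the rounding slightly, and iterative motion correction carries those differences into the final images. Some tools also sample voxels at random. FSL's eddy, for example, does so when estimating its model hyperparameters, so its results can vary unless the random initialisation is controlled. A checksum changes if even one bit differs, so it says nothing about the size or importance of a discrepancy.

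The meaningful checks have already been done. A difference in the fourth decimal place is roughly 20 to 200 times smaller than the target effect of 0.02, and well below the usual variation from scanning someone twice. The speckle has no anatomical pattern, the same volumes are flagged, and the estimates and confidence intervals are unchanged. A real problem would look more like structured differences along edges or tracts, substantially different motion estimates, or shifts large enough to alter the reported numbers.

The operator should keep the original run as the version of record and make sure all reported results come from it. The archive should include the raw data, gradient tables, commands, logs and software versions, along with the GPU model, driver and CUDA version. Checksums are still worth storing to confirm that those files remain intact. A short README note can state that a repeat run changed regional FA only in the fourth decimal place, so that anyone reprocessing the data knows to expect agreement within about 0.001.

If identical output is ever required, such as for software testing, the usual approach is a fixed seed and single-threaded CPU processing in the same environment. That is much slower, and there is no reason to do it for this study.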